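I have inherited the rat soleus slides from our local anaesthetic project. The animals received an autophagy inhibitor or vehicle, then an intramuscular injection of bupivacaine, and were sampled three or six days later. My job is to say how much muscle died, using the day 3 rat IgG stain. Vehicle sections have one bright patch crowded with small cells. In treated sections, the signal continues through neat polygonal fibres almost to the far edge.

Those neat polygons bother me, because a fibre can admit IgG and live. Calling them dead could inflate necrosis in treated rats alone. Working blind, I will score positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate as leaky, and report them apart from damaged, infiltrated, necrotic ones. Survival rests on limited mouse evidence, so I will inspect the corresponding region on day 6. Full-sized, IgG-negative fibres with peripheral nuclei would support it, whereas small, centrally nucleated fibres expressing embryonic myosin would mean replacement.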